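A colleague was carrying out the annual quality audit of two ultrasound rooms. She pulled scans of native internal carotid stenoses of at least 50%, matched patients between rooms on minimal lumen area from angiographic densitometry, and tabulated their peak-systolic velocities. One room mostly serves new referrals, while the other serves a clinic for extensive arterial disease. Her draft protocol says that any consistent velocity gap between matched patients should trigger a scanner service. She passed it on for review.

Matching on area is a good start, but the audit also needs lesion length. Once a carotid narrowing reaches about 7 mm, greater length tends to bring higher velocity through an equal opening. If one clinic sees longer plaques, its patients will look more tightly stenosed on a sound scanner.

The approximate relation is PSV = 0.31 × L/A + 2.02, with peak-systolic velocity in m/s, length in millimetres and area in mm². At 5 mm², an extra 8 mm predicts about 0.5 m/s more, easily enough to prompt a service call.

She should return to the angiograms and measure each narrowing from end to end in its longest diastolic view. She should omit near-occlusion, heavy calcification and contralateral stenosis of 50% or more, and flag lesions below 7 mm. She can then regress velocity on L/A with a term for room. A remaining gap would justify examining equipment and technique.

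Centres disagree about this effect, so she should also check within each room that velocity rises with length at comparable areas.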